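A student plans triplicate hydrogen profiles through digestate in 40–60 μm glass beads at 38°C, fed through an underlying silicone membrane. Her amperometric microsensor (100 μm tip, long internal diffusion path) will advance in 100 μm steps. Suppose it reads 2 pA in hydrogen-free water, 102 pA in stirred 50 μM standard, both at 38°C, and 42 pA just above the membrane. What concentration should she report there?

The calibration gives 100 pA for 50 μM, or 2 pA per μM, and both points were taken at the sample temperature. Her reading is 40 pA above zero, so the question is whether that slope carries over from stirred water to a still bead bed.

The sensor consumes hydrogen, and the beads both prevent stirring and slow resupply, so local depletion could make it read low. We can size this from the current. At two electrons per molecule, 40 pA consumes about 2 × 10⁻¹⁶ mol/s. With a rough effective diffusivity of 2 × 10⁻⁹ m²/s and a tip radius of 50 μm, the depletion is roughly 0.2–0.5 μM, depending on the geometry assumed. That is about 1–3% of the reading. A smaller sensing aperture would increase it, but the long internal path is there to keep most of the diffusion resistance inside the sensor. A substantial error would need the outside resistance to rival it, which is unlikely with this design. The beads need no porosity correction here either, since the sensor responds to hydrogen in the pore liquid. Porosity matters when she calculates fluxes.

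Digestate can also contain sulfide, to which unguarded hydrogen sensors respond. It would have to supply several picoamps to matter, and nothing given indicates that it does. Her own profiles provide the check, since the signal should fall to about 2 pA where the hydrogen has been used up.

She should report (42 − 2)/2 = 20 μM dissolved hydrogen just above the membrane, with no stirring correction. The value applies at the roughly 100 μm resolution of her tip and steps.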